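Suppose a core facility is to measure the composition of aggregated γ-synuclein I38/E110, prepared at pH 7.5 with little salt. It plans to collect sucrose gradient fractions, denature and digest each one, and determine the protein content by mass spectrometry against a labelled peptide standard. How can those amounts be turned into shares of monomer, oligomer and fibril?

Let M, O and P be the shares of monomer, oligomer and pelletable material, the last comprising fibrils and other large aggregates. They sum to one.

Digestion erases assembly state, so only the separation can distinguish them. In this reaction, oligomers arrive in 50% sucrose along with fibrils. That layer therefore supplies one number for two unknowns, and equating it with P overcounts fibrils.

A 30-minute spin in plain buffer at 100,000g supplies the missing equation, because it leaves oligomers suspended. Dividing supernatant protein by the unspun total gives s = M + O, around one third here. Hence P = 1 − s.

Now load that supernatant without delay onto 10–50% sucrose and spin for 4 hours at 113,000g, with monomer and fibril references alongside. Given good recovery, the monomer zone's proportion is m = M/s. It follows that M = s × m and O = s × (1 − m).

Small fibril fragments could conceivably inflate O, so examine the 50% fraction by electron microscopy. If they appear, revalidate the first spin. Otherwise, report these three estimates.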